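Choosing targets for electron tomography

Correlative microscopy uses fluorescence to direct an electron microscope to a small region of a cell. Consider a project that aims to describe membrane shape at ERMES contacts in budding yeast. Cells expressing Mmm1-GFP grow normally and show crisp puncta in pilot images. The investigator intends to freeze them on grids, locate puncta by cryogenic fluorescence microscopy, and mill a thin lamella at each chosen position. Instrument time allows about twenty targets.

Each target must be verified before milling, because every tomogram depends on the identity of a single punctum. Roughly one in four cells carrying C-terminally tagged Mmm1 contains foci with no adjacent mitochondrion and no detectable partner subunits. Mmm1 resides in the ER membrane, so it can cluster without a mitochondrion being present. Healthy growth and ordinary mean counts do not exclude this, and a tomogram taken at such a focus could be misread as an unusual contact.

The best preparation is to fuse the fluorophore to the C terminus of Mdm12 or Mdm34 at its own locus and add a mitochondrial matrix marker. Record both channels through the cell, then select puncta that abut a mitochondrion within an optical section.

Where Mmm1 must be retained, apply the same selection, preferably require a second subunit at the site, and record the proportions of rejected puncta and affected cells. Picking the brightest puncta has not been shown to help. Even a verified position only supports a contact, since fluorescence overlap cannot establish membrane bridging.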